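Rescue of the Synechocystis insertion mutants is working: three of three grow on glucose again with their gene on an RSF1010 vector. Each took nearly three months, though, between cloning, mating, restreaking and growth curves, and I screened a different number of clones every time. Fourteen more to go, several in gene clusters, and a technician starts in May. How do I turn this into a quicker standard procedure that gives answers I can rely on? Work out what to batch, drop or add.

I would run the fourteen as two overlapping batches with one vector, three clones per strain and a fixed pass mark. Slow growth will still cost you six to eight weeks per batch, so the main saving comes from doing things in parallel.

Before May, design all the constructs and clone them together by Gibson assembly, or buy the inserts. Keep the backbone and promoter strategy that already worked, and sequence whole plasmids. For cluster genes with others downstream in the same direction, build both the single gene and a version including those downstream genes now, so polarity doesn't cost another round. Check each mutant's segregation by PCR and freeze it before mating.

Mate seven mutants at once, each with its constructs and empty vector. Pick six colonies, restreak twice on selection, and test the first three that pass PCR for both the plasmid and the disrupted locus, keeping the rest as spares. Use a chromosomal primer outside the cloned region so the plasmid copy can't mislead you. Keep everything off glucose until the assay, assuming the mutants grow photoautotrophically, to avoid selecting suppressors. Check for surviving E. coli on LB, since it will flourish on glucose.

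Drop routine growth curves. Instead, spot tenfold dilutions from cultures matched by OD730 onto BG-11 with and without 5 mM glucose, under your established light conditions. Include wild type and mutant with empty vector on every plate, plus one of your proven rescues. Repeat once from fresh cultures, and save curves for partial rescues and publication figures.

For mutants with operon genes downstream, including any of your first three, add a vector-to-chromosome junction PCR and RT-qPCR of one downstream gene, using the single-gene and control cultures you spot. Even a replicating plasmid may recombine at the locus and restore downstream expression. How often is unknown, and three agreeing clones don't exclude it.

Call it rescued when all three clones grow within one dilution of wild type in both runs and empty vector fails. For those operon mutants, credit the single gene only if the locus and downstream expression also match the empty-vector control. If clones disagree, test the spares and sequence the outlier's plasmid. If only the longer construct works, or the single gene restores downstream expression, test the downstream genes alone. If nothing works, try another promoter, then remake the mutation in fresh wild type.

Have the technician include a solved mutant in the first batch, which checks both their technique and the shorter protocol.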